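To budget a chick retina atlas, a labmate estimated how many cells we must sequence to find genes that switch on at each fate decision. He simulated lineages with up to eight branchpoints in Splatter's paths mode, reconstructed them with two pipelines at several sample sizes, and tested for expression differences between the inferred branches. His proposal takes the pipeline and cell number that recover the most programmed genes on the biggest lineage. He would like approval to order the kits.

Splatter builds these counts by applying random expression changes from one waypoint to the next. Nothing makes a new path head away from older ones, so the biggest lineages are the likeliest to have distant segments lying side by side. A pipeline that bridges them assigns cells wrongly, and the gene tests then compare the wrong groups. Pipelines vary greatly in this tendency, and extra cells cannot separate paths that truly coincide. The budget could thus rest on a simulation artefact, and the order should wait.

The essential repair is to measure those bridges. He should display cells by true branch, then find the percentage of nearest-neighbour connections running between branches that never meet at a branchpoint. He needs this for normalized expression and for each reduced space. High values throughout implicate the simulated data, while one high embedding implicates the reduction. He should also vary the dimensions retained, allowing more as lineages grow.

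Next, he should chart bridging against branchpoint number, and reconstruction accuracy against bridging at each number. Normalized mutual information will score branch membership. For ordering, he should take the longest true trajectory and calculate gamma = (C − D)/(C + D), where C counts cell pairs in the right order and D those in the wrong order.

Only lineage sizes with infrequent bridging should inform the budget, with the rest tabulated separately. He should then repeat the work in an unrelated simulator such as PROSSTT, applying the same screen and matching cells per branch across lineage sizes at each sampling level. Once a pipeline leads on clean trees from both, he can read the required cell number from its gene recovery curve.

Support for this precaution is narrow, and the bridging percentage is unvalidated, so his own plots must guide the cutoff. If they show clean divergence, this objection falls away. If he expects retinal states to converge, the overlapping cases deserve to stay.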